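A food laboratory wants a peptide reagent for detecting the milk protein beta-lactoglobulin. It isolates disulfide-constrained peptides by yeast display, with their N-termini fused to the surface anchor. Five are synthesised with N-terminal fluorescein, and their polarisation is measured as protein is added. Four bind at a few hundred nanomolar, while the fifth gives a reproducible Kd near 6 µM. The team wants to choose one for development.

**Question 1. Do these data show that the fifth peptide is the poorest binder?**

They show only that its N-terminal conjugate is poorest. A dye differs chemically from a yeast anchor and might hit the target or alter the peptide's shape. Labelling can cost as much as a hundredfold or more in affinity. The evidence is slim and comes from phage display, so the team must test whether it happens here.

**Question 2. What should the team measure next?**

It should obtain each peptide unlabelled and C-terminally labelled, keeping the rest of the structure identical. It should titrate protein into about 1 nM of each conjugate, look for differences between positions well beyond replicate scatter, and measure the unlabelled forms by surface plasmon resonance. On a small budget, the unlabelled forms come first.

**Question 3. How should it choose the reagent?**

It should rank by unlabelled Kd, then pick a conjugate that retains that affinity within a few-fold. The fifth peptide should be rejected as weak only if it also binds poorly without dye.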